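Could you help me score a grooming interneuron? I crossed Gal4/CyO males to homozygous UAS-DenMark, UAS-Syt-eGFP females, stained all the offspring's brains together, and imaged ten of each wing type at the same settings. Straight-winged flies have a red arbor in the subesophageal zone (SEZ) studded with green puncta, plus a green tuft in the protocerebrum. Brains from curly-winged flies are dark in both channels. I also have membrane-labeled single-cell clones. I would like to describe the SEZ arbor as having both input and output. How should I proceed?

Green puncta report a neuron's presynaptic sites only when the GFP is expressed under that neuron's driver. This can fail with the combined reporter, which has been described, on limited qualitative evidence, as staining the SEZ with unrelated drivers. Expression independent of Gal4 would also appear in flies carrying the reporter alone. Your curly-winged flies are exactly that, since they inherited CyO in place of Gal4. They were processed identically and are blank, so the concern does not apply, and you can score the arbor in the usual way.

1. Trace the neuron in your clones. Identify the cell body fiber, the SEZ branches and the projection to the protocerebrum, so that you know both arbors belong to one cell.
2. Outline those two arbors in each straight-winged brain, using the same anatomical landmarks throughout.
3. Step through single optical sections and mark the green puncta that follow the branches. Keep projections for display, because they collapse depth.
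4. Count puncta with one size and intensity rule for all stacks, taking care to count each only once when it spans adjacent sections.
5. Record the DenMark signal and the number of puncta in each arbor. Summarize these with the brain as the unit of replication, and note whether the SEZ puncta are spread among the red branches or gathered on a few.
6. Prepare a figure with an overview, a single section through the SEZ arbor, and a curly-winged sibling displayed at the same contrast.

Provided the puncta follow the branches, write that the labeling indicates a mixed input and output arbor in the SEZ, with further output in the protocerebrum. This is an anatomical assignment, so it does not identify the partners or the strength of their connections. You need no additional cross or second presynaptic marker to make it.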